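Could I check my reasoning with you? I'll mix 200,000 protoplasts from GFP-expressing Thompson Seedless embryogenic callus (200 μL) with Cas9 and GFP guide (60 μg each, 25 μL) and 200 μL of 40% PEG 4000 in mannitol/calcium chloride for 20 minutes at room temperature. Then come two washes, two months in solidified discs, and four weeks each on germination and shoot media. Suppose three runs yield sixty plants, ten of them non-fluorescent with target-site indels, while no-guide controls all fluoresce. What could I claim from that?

I'll start with what the PEG does besides delivering Cas9. It ends up at about 19%, and together with calcium it dehydrates membranes and can kill or fuse protoplasts. Could that, or the protein load, leave embryos lastingly unable to become plants? Twenty minutes at this concentration is an ordinary exposure, mannitol provides osmotic support, and any salt or glycerol in the Cas9 mixture is diluted seventeenfold before two washes. More decisively, sixty plants have regenerated, including edited ones. Damage might have lowered the yield, which only an untreated comparison would measure, but it cannot have been severe enough to defeat the method.

Then I wonder whether the gel, media and four months of culture could extinguish GFP through stress, silencing or outgrowth of untransformed cells. They would have to darken one plant in six while sparing the no-guide controls. Nor would they produce indels at the guide's target, and those sequences also show that the dark plants carry the transgene. I can dismiss that explanation.

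The discs also hold each cell's descendants together, so secondary embryos could turn one edited cell into several plants. That could reduce the number of independent events, although it would not undermine the editing itself. Different indels or origins in separate runs would establish independence, while identical small indels can also arise separately.

I would claim that PEG delivery of Cas9 and guide produces targeted GFP knockouts in Thompson Seedless protoplasts that can regenerate into plants. The observed frequency is ten of sixty, about 17%, with a rough 95% interval of 9 to 28% if the plants are independent. Total editing could be higher, since green plants may carry edits that preserve fluorescence. I would stop short of claiming unchanged regeneration efficiency, no off-target changes or equal success at native genes. The editing step uses no DNA vector, but the plants remain GFP transgenics.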